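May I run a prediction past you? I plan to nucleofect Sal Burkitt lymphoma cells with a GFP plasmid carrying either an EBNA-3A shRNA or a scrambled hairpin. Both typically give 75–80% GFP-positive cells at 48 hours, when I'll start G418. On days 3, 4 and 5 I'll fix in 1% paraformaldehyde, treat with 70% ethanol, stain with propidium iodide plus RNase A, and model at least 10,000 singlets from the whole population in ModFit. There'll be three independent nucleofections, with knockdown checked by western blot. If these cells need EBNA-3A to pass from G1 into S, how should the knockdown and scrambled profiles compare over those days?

Cells that need EBNA-3A to enter S phase should collect in G1 as the protein disappears, while those already past that point finish dividing and join them. The question is whether anything else separates the two cultures enough to hide or mimic this.

Analysing the whole population includes the 20–25% of cells that are GFP-negative. That fraction starts out the same in both arms, but it does not strictly cancel, since cycling untransfected cells dilute an arrest and could gain on arrested neighbours. As a rough illustration, if cycling cultures are 45% G1 and arrested cells are 85% G1, a culture with 75% transfection would read 75% G1. Even if the transfected share fell to half, it would read 65%. Untransfected cells would have to dominate to conceal the effect, and G418 is progressively suppressing them. GFP gating is therefore unnecessary, and whole-population analysis should only modestly understate the shift.

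G418 also produces dying cells whose debris can disturb the fit, especially on days 4 and 5. Similar transfection efficiencies mean a similar burden in both arms, and singlet gating with debris modelling should keep it well below a shift of tens of percentage points. Sub-G1 material should be reported separately.

Finally, the scrambled culture will grow faster and could accumulate in G1 if allowed to become crowded. This would shrink the difference, and routine feeding and splitting over this short period should prevent it.

The knockdown should therefore show a larger G0/G1 fraction and a clearly smaller S fraction than the scrambled control, usually with G2/M falling as well. The difference may be modest on day 3, depending on how quickly the blot shows EBNA-3A declining, and should strengthen or level off over days 4 and 5. The scrambled cells should keep a broadly steady cycling profile with a substantial S phase.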